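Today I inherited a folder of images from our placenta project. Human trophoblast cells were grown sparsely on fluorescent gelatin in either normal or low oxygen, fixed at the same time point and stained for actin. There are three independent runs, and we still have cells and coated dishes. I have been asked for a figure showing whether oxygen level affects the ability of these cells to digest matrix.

My first instinct is to score the holes under each cell. But oxygen could alter the release of protease-bearing vesicles, and then the larger change might lie between cells. A grand total would blur that as well, so I need to keep the locations apart.

I will make filled actin masks and count blind. The figure gets three panels: the percentage of cells with holes beneath them, holes beneath per degrading cell, and holes elsewhere per unit of uncovered gelatin. Uncovered area is the field minus the masks. That denominator does not account for how many cells are secreting, so I must confirm that both conditions ended at similar densities.

Could the outlying holes just mark where cells used to sit? Fixed pictures cannot tell me. I will track live cells on our gelatin at each oxygen level. Comparable speeds would weaken the travel explanation, though I would still need protease in pelleted vesicles to argue for secretion.

I do not know that trophoblasts degrade at a distance at all. An unseeded, incubated dish will settle whether outlying holes exceed background. If they do not, I only need the first two panels.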